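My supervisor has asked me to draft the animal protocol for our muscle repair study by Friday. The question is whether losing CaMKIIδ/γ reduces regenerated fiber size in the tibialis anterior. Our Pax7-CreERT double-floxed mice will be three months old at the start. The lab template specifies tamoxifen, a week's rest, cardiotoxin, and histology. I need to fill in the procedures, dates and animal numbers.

First I need the kinase to be absent when repair starts. The template doesn't ensure that, because old fibers keep their genes and quiescent stem cells may carry CaMKII for a quarter of a year or more. I could get a false negative even with a long rest. A full round of regeneration beforehand should divide that store away and supply fibers with deleted nuclei.

I'll therefore request two injuries for every genotype, Cre-only included. Tamoxifen runs six days straight, then weekly to week 8, when the first cardiotoxin goes in. At week 16, extra mice provide myoblasts from the injected muscle for a western, plus baseline fiber sizes and Pax7 counts to reveal lingering deficits. Reinjury of that muscle goes ahead only after the blot shows protein loss. My endpoint is whole-section fiber area two weeks afterward, with eight mice per group for a probably modest effect.

I also need a pilot, since this dosing was developed for four-week-olds and persistence isn't firmly established. If freshly isolated satellite cells already lack CaMKII after tamoxifen, one injury will do.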